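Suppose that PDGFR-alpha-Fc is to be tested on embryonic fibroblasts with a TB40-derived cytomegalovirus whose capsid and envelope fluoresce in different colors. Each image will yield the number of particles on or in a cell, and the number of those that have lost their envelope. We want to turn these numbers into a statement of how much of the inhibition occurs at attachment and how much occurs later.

Let A particles attach per cell, let a fraction S of them remain, and let a fraction P of those penetrate. The final count is N = A × S, and the number of delivered capsids is D = N × P. With lowercase letters for treated-to-control ratios, d = a × s × p.

The usual argument measures a on ice, finds it near one and assigns everything to later steps. That assumes cold and warm attachment respond alike. Yet at 37°C the decoy brings a × s to about one half, and the evidence for unchanged cold binding is weak.

Each factor therefore needs a warm measurement. Preincubate virus with decoy or control for two hours, and expose cells for 20 minutes at 37°C. Immediate fixation gives a. Fixation after 100 more minutes in the same treatment gives a × s from total particles, and p from the envelope-free fraction. Run 20 and 90 minutes on ice with the same stock and dose, to see whether either reproduces a.

If a is near one, attribute the lower count to loss after binding. If a is below one, assign that factor to attachment, and keep a cold assay only at a duration that detects it.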